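A high dengue estimate at a new hospital looks, at first glance, like more dengue. Reading on, I see that several estimators insist that blood counts within infected and uninfected groups never differ between sites. Other differences probably get reported as prevalence. Whatever a model holds rigid, its free estimate has to pay for.

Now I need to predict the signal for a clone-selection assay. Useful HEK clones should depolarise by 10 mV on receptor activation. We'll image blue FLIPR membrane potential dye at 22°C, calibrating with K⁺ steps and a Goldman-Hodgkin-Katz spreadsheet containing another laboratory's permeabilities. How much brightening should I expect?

Those permeabilities are imported like the blood counts, and the dye's apparent charge, z, is my prevalence. If the Na⁺ and Cl⁻ terms are too large, the voltage span contracts and |z| rises. I'd demand too much brightening and discard good clones.

Using the thinly supported benchmark of −0.7, I expect exp(0.7 × 10/25.4), about a 30% rise. For our own figure, I'll fit log fluorescence to log K⁺ above 10 mM, with an intercept. This Nernst approach can get within roughly 10% of clamp, though only if K⁺ dominates, which varies among HEK cultures. A slope of 1 or more would suggest understated voltage changes. One well below 0.6 could mean twofold or greater overstatement, so I'd check it electrically before setting the cutoff.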